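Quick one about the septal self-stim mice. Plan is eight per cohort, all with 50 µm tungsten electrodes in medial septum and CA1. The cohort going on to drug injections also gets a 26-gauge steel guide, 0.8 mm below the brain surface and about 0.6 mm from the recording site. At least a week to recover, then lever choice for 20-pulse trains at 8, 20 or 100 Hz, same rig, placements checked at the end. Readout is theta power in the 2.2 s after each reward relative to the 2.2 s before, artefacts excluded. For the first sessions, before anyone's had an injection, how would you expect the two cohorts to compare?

Before any injections, the only designed difference is the guide, so the question is whether it disturbs the tissue enough to change what the CA1 electrode sees. A 26-gauge tube is about 0.46 mm across, and at 0.8 mm deep it ends in the overlying cortex or near the white matter, short of the CA1 pyramidal layer at roughly 1.2 to 1.4 mm. Even measuring your 0.6 mm from its centre leaves nearly 0.4 mm of clearance. The strongest glial reaction usually lies within roughly 0.1 to 0.2 mm of an implant, and a week lets the acute swelling settle.

To matter, the guide would have to damage the circuit generating theta or change its response to septal stimulation. It should spare both the CA1 dendritic layers and the septal fibres arriving through the fimbria and fornix. It might shift absolute signal amplitude a little, but you're dividing post-reward power by power on the same electrode seconds earlier, so a steady scaling cancels. Your placement checks will also reveal any guide that went too deep.

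I'd expect the two cohorts to look alike in those first sessions, with the same direction and about the same size of theta change at each of 8, 20 and 100 Hz, and similar lever preferences, within the usual scatter for eight mice per group.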